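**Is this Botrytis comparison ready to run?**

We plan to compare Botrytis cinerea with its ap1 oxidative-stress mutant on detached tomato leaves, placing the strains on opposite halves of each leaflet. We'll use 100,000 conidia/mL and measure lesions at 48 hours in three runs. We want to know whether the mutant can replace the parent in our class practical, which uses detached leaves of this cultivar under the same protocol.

**Best answer**

Most people would worry about variation between leaves, but your paired inoculations take care of that.

The plan does resemble a risky one, in which a protective gene is judged in a single setting. That misleads when the test leaves out a challenge that the organism will meet later. Detached tomato can largely hide Botrytis detoxification defects that appear on attached leaves of other plants, perhaps because it mounts less oxidative defence. Calling AP1 generally dispensable would need several hosts.

Your practical, however, uses the very tissue and protocol that you are testing, so no later challenge is missing. Run it as written. Subtract the droplet area, compare the strains within leaflets, and record how often each forms a lesion. If the mutant gives dependable, measurable lesions, use it for the class.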